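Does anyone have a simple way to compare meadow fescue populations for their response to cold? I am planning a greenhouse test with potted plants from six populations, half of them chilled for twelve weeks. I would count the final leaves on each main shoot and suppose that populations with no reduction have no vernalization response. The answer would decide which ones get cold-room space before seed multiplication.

The cereal test reads fewer leaves as a cold response, but an unchanged count can conceal one. In greenhouse timothy clones, leaf number usually stays almost level even when cold hastens heading or is required for it. That is not established for meadow fescue, but recording heads adds little work. Grow chilled and unchilled plants together under stated long days, starting with the 16 h that suits timothy, and note heading dates and non-heading plants alongside your counts. Give cold-room space to any population that heads sooner or more fully after chilling, whatever its leaves do.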